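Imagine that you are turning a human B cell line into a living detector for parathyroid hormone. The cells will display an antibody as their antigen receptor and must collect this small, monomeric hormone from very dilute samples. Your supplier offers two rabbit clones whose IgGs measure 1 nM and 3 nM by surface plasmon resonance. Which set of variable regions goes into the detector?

You should try both, because the tighter soluble antibody can be the poorer receptor, even at identical surface density. Evidence for such switches is sparse, so let your own cells settle it. Express both membrane forms and compare cells with matching anti-immunoglobulin Fab staining. Titrate singly labeled hormone, subtract background, and express binding as a fraction of saturation. Then add excess unlabeled hormone to loaded cells and time the signal's decay. Take the receptor that is fuller at your sample concentrations, with slow release as supporting evidence, whatever the supplier's figures say.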